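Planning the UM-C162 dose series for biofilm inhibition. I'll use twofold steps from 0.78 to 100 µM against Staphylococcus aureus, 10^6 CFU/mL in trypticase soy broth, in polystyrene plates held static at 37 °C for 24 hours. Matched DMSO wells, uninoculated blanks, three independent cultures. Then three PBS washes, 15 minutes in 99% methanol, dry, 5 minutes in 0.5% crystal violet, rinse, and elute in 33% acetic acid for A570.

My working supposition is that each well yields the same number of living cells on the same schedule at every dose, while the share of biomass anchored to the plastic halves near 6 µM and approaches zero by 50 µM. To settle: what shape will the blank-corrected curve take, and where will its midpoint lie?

Crystal violet reports dye bound by whatever remains on the plastic after washing, including live cells, dead cells and matrix. Since growth is supposed to be identical at every dose, a falling signal would reflect less anchored material. If UM-C162 had no effect on attachment, the curve would be flat at the matched DMSO level.

The compound could contribute a signal of its own if it precipitated and retained dye. However, 100 µM in a typical 200 µL well is only 20 nmol, or roughly 10 µg, and any deposit would have to survive three washes and methanol. Dissolved compound is removed before staining. Interference large enough to rival a staphylococcal biofilm is therefore unlikely, especially near 6 µM.

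A heavy biofilm could also give an eluate above the reader's linear range, flattening the upper plateau and moving the apparent midpoint to a higher dose. That requires control readings of roughly 2.5 to 3 or more, and is easily remedied by diluting all the eluates equally. Washing could instead strip away fragile biofilm, but resistance to washing is the practical meaning of anchored here, and the controls receive the same treatment.

The blank-corrected A570 should therefore trace a descending sigmoid against log concentration. It should lie near the DMSO value at 0.78 µM, fall most steeply between about 3 and 12.5 µM, and approach zero at 50 and 100 µM. The midpoint should be near 6 µM, essentially at the 6.25 µM well, reflecting inhibition of biofilm formation without inhibition of growth.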